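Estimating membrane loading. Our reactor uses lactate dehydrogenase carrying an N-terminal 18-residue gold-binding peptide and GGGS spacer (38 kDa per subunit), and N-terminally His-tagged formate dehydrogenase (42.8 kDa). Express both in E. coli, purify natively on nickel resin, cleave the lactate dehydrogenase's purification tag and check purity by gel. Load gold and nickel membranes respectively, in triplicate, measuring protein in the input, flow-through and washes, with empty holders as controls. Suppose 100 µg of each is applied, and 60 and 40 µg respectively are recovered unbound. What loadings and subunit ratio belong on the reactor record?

Applied protein can end up on the membrane, in the flow-through and washes, or on the holder and tubing. Loss to the hardware would be miscounted as loading, and about 10 µg would shift the ratio appreciably, but the empty holders measure this directly. Upstream purification and cleavage losses do not matter because the input is measured, and the gel checks that this input is mainly the intended protein.

The fused peptides could impair folding or catalysis. However, an inactive subunit weighs the same as an active one, so even a large activity loss would leave this protein balance unchanged. Native purification of soluble protein also makes extensive trapping of aggregates unlikely.

By difference, the gold membrane retains 100 − 60 = 40 µg, and the nickel membrane retains 100 − 40 = 60 µg. Dividing by 38 and 42.8 µg per nmol, respectively, converts these masses to subunit amounts.

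With essentially complete recovery from the empty holders, the record should show 40 µg (1.05 nmol of subunits) of lactate dehydrogenase and 60 µg (1.40 nmol of subunits) of formate dehydrogenase per respective membrane. The lactate dehydrogenase to formate dehydrogenase subunit ratio is 0.75, or about 3:4, recorded as retained protein measured by difference.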